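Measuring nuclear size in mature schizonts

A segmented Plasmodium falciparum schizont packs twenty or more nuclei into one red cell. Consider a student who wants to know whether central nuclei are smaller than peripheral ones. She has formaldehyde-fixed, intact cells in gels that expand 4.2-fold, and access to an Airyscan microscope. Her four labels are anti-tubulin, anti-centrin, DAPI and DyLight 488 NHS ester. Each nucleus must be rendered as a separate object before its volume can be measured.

Thresholding DNA alone tends to fuse neighbours. The counterstain can help, but what it shows depends on its diluent. Plain PBS, the natural choice for an amine-reactive reagent, favours protein-rich rhoptries and centriolar plaques, even in blocked gels. Including 3% BSA in the dye solution delineates the host membrane, parasite plasma membrane and nuclear envelope.

Following blocking, primary antibodies and washing, incubate gels with secondaries, DAPI and 10 µg/mL ester in 3% BSA/PBS. Allow 2.5 hours at room temperature, with gentle agitation in darkness. Give three 10-minute PBS-Tween washes, re-expand in water, and acquire sections 0.2–0.3 µm apart.

Subtracting the ester channel from DAPI deepens the valleys between nuclei. Create surfaces by automatic thresholding and examine them for merging or fragmentation. Dividing by 4.2³, about 74, corrects these DNA-based volumes for expansion.

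The effect is unexplained, rests on little evidence and does not imply lipid specificity. Confirm it on one divided gel stained both ways, checking that BSA yields nuclear rims and that subtraction spares the interiors.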